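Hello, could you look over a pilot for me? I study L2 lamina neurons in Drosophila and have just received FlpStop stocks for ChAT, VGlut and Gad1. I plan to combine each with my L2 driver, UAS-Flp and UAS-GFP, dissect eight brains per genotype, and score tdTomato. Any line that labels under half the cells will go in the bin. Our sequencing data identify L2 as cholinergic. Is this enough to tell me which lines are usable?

Please drop that cutoff, because healthy VGlut and Gad1 lines could both score zero in L2. Their reporters sit in genes for transmitters that L2 does not use, and such insertions can stay dark despite GAL4 and Flp. The locus probably silences them, although the evidence is narrow.

1. Check all three genes in your sequencing data and record your expectations. Mine are that ChAT labels most cells and the others label almost none.
2. Get nSyb-GAL4 now, and cross it with UAS-Flp to both VGlut and Gad1. Look for a distinct, repeatable pattern from each.
3. Run your L2 crosses simultaneously, including an allele known to label L2. ChAT will do if it lights up.
4. Score double-positive cells over GFP-positive cells per brain, as a minimum estimate of inversion.

If both controls label, keep the dark lines and report their zeros. Darkness with nSyb-GAL4 implicates the stock or cross, while failure of the known allele implicates your driver, Flp or staining. To learn whether dark L2 cells flipped, sort them for orientation-specific PCR.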